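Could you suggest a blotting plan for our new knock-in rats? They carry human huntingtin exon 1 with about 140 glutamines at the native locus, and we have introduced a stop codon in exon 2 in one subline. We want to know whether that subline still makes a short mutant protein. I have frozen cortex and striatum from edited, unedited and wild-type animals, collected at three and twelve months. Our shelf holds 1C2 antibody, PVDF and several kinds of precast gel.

Order mEM48 and nitrocellulose before thawing anything. Despite the long glutamine tract, 1C2 can miss exon 1-sized huntingtin on direct blots at native expression, whereas mEM48 reveals both soluble and aggregated forms. PVDF can also lose the fragment while retaining longer huntingtin. Your current supplies could therefore make an expressing rat look negative.

1. Check that your allele retains the mEM48 epitope, just after the human proline-rich region.
2. Begin with the three-month tissue. In mice, age moves the signal into aggregates, starting in the striatum.
3. Sonicate in RIPA buffer with protease inhibitors and load whole lysate on a 4-12% or 4-20% Tris-glycine gel.
4. Include all three genotypes and lysate from an exon 1 transgenic mouse with a similar repeat. Expect that control to be much stronger.
5. Transfer to nitrocellulose, keeping the stacking region, where aggregates remain.
6. Start mEM48 at 1:50 and titrate against the transgenic and wild-type lysates.
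7. Look near 50 kDa, nearly twice the calculated mass. On 3-8% Tris-acetate, the same fragment can run near 100 kDa, so let the transgenic lane locate it.

Accept the band only if wild type lacks it, since IgG heavy chain also runs near 50 kDa. Edited rats should retain the small band and lose the full-length mutant protein and larger fragments seen in unedited rats. Establish the truncation site by sequencing, because alleles encoding considerably longer proteins can give the same band.

This advice comes from mice, and results are mixed between laboratories. The antibody preference comes from mEM48's developers, and the membrane preference rests on one laboratory's immunoprecipitated material. Check both in your rats by testing replicate lanes with each antibody on each membrane before trusting a blank result.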